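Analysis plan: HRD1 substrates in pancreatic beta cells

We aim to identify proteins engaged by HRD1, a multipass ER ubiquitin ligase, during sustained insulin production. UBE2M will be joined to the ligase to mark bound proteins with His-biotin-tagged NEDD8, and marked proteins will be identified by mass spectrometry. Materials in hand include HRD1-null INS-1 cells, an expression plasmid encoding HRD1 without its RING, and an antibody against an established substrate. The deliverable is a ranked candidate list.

A list produced straight from the existing plasmid could suggest that HRD1 has few substrates when the fusion simply fails to label. Retaining the membrane region can yield an expressed but almost inert enzyme, whereas short cytosolic fragments can modify even membrane-anchored targets. Construct selection will therefore precede proteomics and depend on measured transfer.

**Panel.** We will prepare three RING-free UBE2M fusions together. The first will contain the smallest part of the cytosolic tail that could plausibly bind substrates or their ubiquitin chains. The second will extend into the neighboring binding region, and the third will be the complete RING deletion. Segments annotated only as binding ubiquitination machinery remain eligible.

**Pilot.** Each will be coexpressed with tagged NEDD8 in the null cells. Blots will assess fusion abundance, total conjugates and modification of the established substrate, with unfused HRD1 as the reference.

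**Decision rule.** A fusion advances only if both conjugates and substrate modification clearly exceed the reference. Resemblance to native HRD1 carries no weight. If none qualifies, we will redraw the boundaries and repeat the pilot.

**Screen.** Two qualifying fusions, where available, will undergo sequential nickel and streptavidin purification and mass spectrometry. Unfused UBE2M and, if one can be designed, a binding-defective fragment will be processed identically. We will rank proteins by enrichment over controls and check recovery of known partners. Hit count will not serve as a measure of specificity.

**Confirmation.** Leading candidates will be tested against intact HRD1 by endogenous co-immunoprecipitation, purified-protein binding, and denaturing ubiquitination assays at altered HRD1 levels.

**Limitations.** The rationale derives from AMFR alone, and it is unclear whether length or anchoring is responsible, so our pilot may favor a different construct. HRD1 recognizes some substrates in the membrane or through luminal partners, and a cytosolic fragment may miss these. Absence from the list will not exclude a substrate.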